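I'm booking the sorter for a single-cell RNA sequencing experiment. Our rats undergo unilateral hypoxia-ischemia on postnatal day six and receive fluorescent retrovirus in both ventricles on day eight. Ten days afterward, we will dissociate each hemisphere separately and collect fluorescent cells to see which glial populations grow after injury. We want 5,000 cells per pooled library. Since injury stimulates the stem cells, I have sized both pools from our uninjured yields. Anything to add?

Expect the injured pool to run short. The virus mainly infects dividing progenitors, which are probably still depleted at injection despite stem cell expansion. Evidence on the shortfall's size is limited, so run a pilot sort at your harvest age with counting beads. Calculate R = injured / contralateral fluorescent cells per hemisphere, and pool about 1/R times as many injured hemispheres. Check R in sections, since dissociation losses may differ.

Equal-sized libraries hide the deficit. Multiply each cluster's injured-to-contralateral ratio of proportions by R before saying that its numbers grew.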